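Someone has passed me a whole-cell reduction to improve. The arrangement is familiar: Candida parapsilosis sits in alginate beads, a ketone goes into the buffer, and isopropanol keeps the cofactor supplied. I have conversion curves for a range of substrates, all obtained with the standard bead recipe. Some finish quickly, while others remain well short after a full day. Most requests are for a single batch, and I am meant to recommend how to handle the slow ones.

I am tempted to treat the gel as packaging and keep the usual calcium, but the crosslinking ion influences catalysis. For slow substrates, including those with amine groups, newly made zinc beads can give markedly more product. Quick substrates would never reveal this, since they end at nearly the same point with either ion.

What I really need to ask is how often the beads will be used. A long zinc cure still leaves an active catalyst, but after half a dozen cycles I should expect most of that activity to be gone, with calcium holding up better. My recommendation is to start with zinc for single batches and keep calcium for long campaigns.

To check each substrate, I will split one cell slurry in about 1.3% alginate between chilled baths of 2% w/v zinc chloride and calcium chloride, adding it dropwise. Both sets will cure for 12 hours and be washed three times with Tris. At equal bead loading, with 10 mM ketone and 4% v/v isopropanol at 30 °C, I will read conversion at 2, 4, 8 and 24 hours and check optical purity. The evidence is narrow, so I will not assume it extends to glucose-fed reactions or zinc-independent enzymes.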